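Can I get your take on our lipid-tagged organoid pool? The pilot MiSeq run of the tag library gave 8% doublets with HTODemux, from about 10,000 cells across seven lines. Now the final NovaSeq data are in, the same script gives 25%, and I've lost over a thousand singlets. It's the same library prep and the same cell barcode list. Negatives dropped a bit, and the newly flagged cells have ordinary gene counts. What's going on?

Most likely the extra depth is making HTODemux call singlets as doublets. It refits its thresholds on each run, but can get less accurate past an optimal depth, perhaps because background tags start to look positive. Ordinary gene counts argue against real doublets, and 8% is about right for 10,000 cells on Next GEM.

Downsample the NovaSeq tag reads to MiSeq depth and rerun. A return to about 8% confirms it. If it stays high, check that you're counting UMIs, and look for index hopping from other tag libraries in the lane.

Keep the full data and reclassify with deMULTIplex2 or CellBouncer's demux_tags, or set thresholds manually between each tag's peaks. Avoid GMM-Demux, which shares the problem. Check that doublets land near 7 to 8%, not well below, without many more unassigned cells. Rescued cells should have one dominant tag matching their pilot call. If your lines come from different donors, souporcell gives an independent check and a fallback.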